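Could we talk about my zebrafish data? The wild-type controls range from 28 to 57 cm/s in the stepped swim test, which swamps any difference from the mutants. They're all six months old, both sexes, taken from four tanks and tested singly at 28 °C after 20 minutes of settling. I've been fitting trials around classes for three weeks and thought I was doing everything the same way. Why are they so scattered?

My best bet is that real differences in sex and size are being compounded by testing at different times since feeding. Zebrafish vary a lot, so this range needn't mean poor technique.

Plot your existing control speeds against these, in order:

- Check sex and length. Egg-laden females tend to be slower, so if the sexes separate, analyse them separately with length as a covariate.
- Check clock time and time since feeding, which probably shifted around your classes. Digestion competes with swimming, so fast fish for 24 hours and use a fixed three-hour window.
- Check home tank. If one stands out, match density and feeding, and spread both genotypes across tanks.
- Check test date. A trend suggests drift in the flow or your judgement of fatigue, so recalibrate and fix an endpoint, such as five seconds against the rear screen.

If nothing stands out, retest four fast and four slow fish under those fixed conditions, with identical speed steps and at least two days' rest. If the gap persists, the variation belongs to the fish. If it mostly closes, it was largely day-to-day noise.

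For the next batch, alternate mutants with controls of matching sex and size, blind to genotype. If the standard deviation stays around 7 cm/s, detecting a 5 cm/s difference takes roughly 32 fish per genotype.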